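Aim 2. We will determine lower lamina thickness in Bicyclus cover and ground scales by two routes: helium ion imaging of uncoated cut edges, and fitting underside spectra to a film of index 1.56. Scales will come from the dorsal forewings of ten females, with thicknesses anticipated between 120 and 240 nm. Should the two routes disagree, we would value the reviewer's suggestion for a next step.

A sputtered layer inflating the sections is the customary objection, but these edges are uncoated. The weaker assumption is that a length inferred from an ideal model equals the length seen directly. Two methods can track each other faithfully while staying a fixed distance apart, because real objects needn't match the model's simplifications. Here the spectra will probably give the larger values, and the applicants might wrongly reject one dataset.

Lamina peaks and troughs can occur 40–80 nm redward of section-based predictions, making fitted thickness 20–25 nm greater. Tilt is far too small to explain this, and the true cause is unknown. Since the experience of other groups is mixed, the proposal should test for it.

I suggest plotting fitted against sectioned thickness across the whole range, keeping the two scale types separate. If the gap is steady, fit it as a thickness offset and validate it on withheld individuals. Troubleshoot only if the gaps are erratic or the spectral shapes disagree.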